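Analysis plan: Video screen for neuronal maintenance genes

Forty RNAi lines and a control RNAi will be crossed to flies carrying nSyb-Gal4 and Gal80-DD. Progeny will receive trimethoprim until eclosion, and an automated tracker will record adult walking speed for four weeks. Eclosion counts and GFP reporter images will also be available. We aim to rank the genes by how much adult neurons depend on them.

The natural first choice is to rear everything at 25°C and rank lines by slowness. However, Gal80-DD represses this driver incompletely at that temperature despite trimethoprim, so developmental defects could dominate the ranking.

We will therefore rear all crosses on 1 mM trimethoprim at 18°C through pupation and shift new adults to plain food at 25°C. Walking and climbing will be measured on day 1 and weekly, in at least five cohorts of 10–15 males per line.

Lines with a day-1 deficit will be flagged for possible developmental leak, regardless of normal eclosion or undetectable GFP. The remainder will be ranked by decline relative to controls, using the genotype-by-age interaction with cohort as the replicate.

For each hit, we will score a gene-appropriate cellular defect in larvae from both temperatures, with and without drug, and in day-1 and older adults. Reporter immunostaining on days 1 and 7 will verify induction. Because this regimen is not broadly validated, we will pilot it and claim only reduced developmental knockdown.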